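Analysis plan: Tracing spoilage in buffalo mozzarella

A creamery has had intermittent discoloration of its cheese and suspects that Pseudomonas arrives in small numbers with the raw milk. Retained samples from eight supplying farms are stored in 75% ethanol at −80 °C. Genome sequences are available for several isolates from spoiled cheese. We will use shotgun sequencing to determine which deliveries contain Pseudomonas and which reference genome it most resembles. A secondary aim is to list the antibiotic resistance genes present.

Most DNA in milk belongs to the animal, and it sits in cells that lyse more easily than bacteria do. Total extraction therefore typically spends over 95% of reads on the host, while selective lysis and nuclease treatment can bring rare bacteria into view. This separation can still work after ethanol preservation, so depletion will be our default.

**Validation.** Ethanol tolerance rests on one kit and one spiked species, which was not a Pseudomonas, and partial losses cannot be excluded. We will pilot paired depleted and undepleted portions of retained samples, unspiked milk and milk spiked with a cheese isolate before preservation. Depletion will continue only if target reads per million rise and clearly surpass background.

**Preparation.** After thawing and mixing, 4 mL of sample, representing 1 mL of milk, will be pelleted at 16,000 × g. The supernatant will be fully removed and the pellet taken up in 200 µL of PBS. HostZERO depletion will be completed ahead of bead beating for 3 minutes at 50 Hz in a precooled mill. We anticipate low yields and will fix TruSeq Nano input at 50 µL for extracts below 2 ng/µL.

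**Detection.** Kraken2 assignments will be confirmed with BLAST. Blanks from every kit will be sequenced, which is essential because reagent DNA can look like enrichment of Pseudomonadaceae, our target's own family. No farm will be implicated unless its signal clearly exceeds those blanks. Gains in Bradyrhizobiaceae, Rhizobiaceae, Burkholderiaceae and Corynebacteriaceae will receive the same scrutiny.

**Identification and depth.** Target reads will be mapped to cheese isolate and public genomes, and the genome with the fewest SNPs per covered base will be reported as the closest match. We will subsample a known isolate's reads to find how many this requires. That number divided by the pilot's reads per million gives the depth in millions.

**Secondary aim.** Resistance genes will be surveyed in undepleted portions. Depletion can reduce them, along with Staphylococcaceae, Moraxellaceae and rare families, possibly because it removes extracellular DNA.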